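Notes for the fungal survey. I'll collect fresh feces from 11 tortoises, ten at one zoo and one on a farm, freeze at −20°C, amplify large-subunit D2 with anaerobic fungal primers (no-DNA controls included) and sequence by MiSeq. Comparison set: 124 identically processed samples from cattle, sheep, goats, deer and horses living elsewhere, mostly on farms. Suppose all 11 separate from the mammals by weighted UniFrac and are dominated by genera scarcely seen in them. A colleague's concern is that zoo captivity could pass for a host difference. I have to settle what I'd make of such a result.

Let's work out how much captivity would have to do. Shared feed, soil and keepers could make ten zoo tortoises resemble each other, so at worst we have two independent sites. Diet could plausibly shift abundances severalfold, but going from, say, under 1% in mammals to over 50% in tortoises is roughly fiftyfold or more. A zoo could seed unusual fungi, yet that wouldn't explain our farm tortoise showing the same pattern, unless it came from there. Our mammals are also mostly captive, and across 124 samples, including foregut and hindgut fermenters, these genera hardly appear. Host physiology offers a stronger filter: tortoises hold food for roughly a week or more at variable, cooler temperatures, against roughly one to three days near 38 to 39°C.

Could we be short of template, letting stray DNA dominate? The no-DNA controls should expose reagent contamination, and spillover from mammal samples would make the groups more alike. Primer bias can distort proportions, but the same primers should find these genera in mammals if they were abundant there.

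So we'd read this as a real host-associated difference, with these tortoises carrying distinct anaerobic fungal communities that zoo residence is unlikely to explain. We should show the farm animal separately and check its history, since it is our only independent site. Mammals from the same zoo would strengthen the case, and we'd need wild tortoises before claiming the same proportions in nature.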